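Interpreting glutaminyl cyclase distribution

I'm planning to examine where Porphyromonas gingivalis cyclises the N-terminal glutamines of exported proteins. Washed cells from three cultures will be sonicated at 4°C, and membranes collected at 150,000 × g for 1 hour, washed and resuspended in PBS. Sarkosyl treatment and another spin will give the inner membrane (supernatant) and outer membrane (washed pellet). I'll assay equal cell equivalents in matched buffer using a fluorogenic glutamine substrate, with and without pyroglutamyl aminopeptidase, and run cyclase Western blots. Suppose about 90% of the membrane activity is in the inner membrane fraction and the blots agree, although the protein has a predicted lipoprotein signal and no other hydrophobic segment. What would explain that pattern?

A lipoprotein needs no transmembrane segment. Its signal peptide is removed after a cysteine is lipidated, and the acyl chains hold it in the membrane. The signal alone does not dictate onward transport to the outer membrane.

If the assignment proved wrong despite good controls, the likely culprit would be the Sarkosyl step. The aminopeptidase control validates the assay and the blots identify the protein, but neither establishes which membrane it came from. Ordinary cross-contamination would blur the split, whereas reversing it would require most of an outer membrane enzyme to dissolve. Selective extraction of a lipid-anchored protein is possible, but Sarkosyl generally leaves much of the outer membrane intact, making 90% release the less likely explanation. Membrane markers would check bulk separation, and a detergent-free density gradient would test selective extraction.

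The likeliest explanation is that the cyclase is a lipoprotein retained in the inner membrane by its N-terminal lipid anchor, with its catalytic domain facing the periplasm. That orientation is inferred from lipoprotein biogenesis, and it places the enzyme where signal peptidase I exposes the N-terminal glutamines of exported proteins, allowing cyclisation during or soon after translocation.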